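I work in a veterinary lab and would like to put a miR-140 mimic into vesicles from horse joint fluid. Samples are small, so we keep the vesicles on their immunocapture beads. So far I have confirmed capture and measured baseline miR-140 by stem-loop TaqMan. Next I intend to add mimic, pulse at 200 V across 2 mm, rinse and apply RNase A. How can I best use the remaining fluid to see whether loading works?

Add one step ahead of the mimic: give the beads 5 minutes in roughly 25 µg/mL poly(A) carrier RNA, and keep it there. Otherwise mimic coats the beads, and what remains after rinsing and RNase can swamp the signal from inside your vesicles.

Divide your material four ways. Block three portions for 0, 200 and 600 V, as 3 kV/cm may outperform your planned 1 kV/cm. Leave the fourth unblocked and unpulsed. Joint fluid is untested territory, and comparing the two unpulsed portions will show whether blocking helps.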